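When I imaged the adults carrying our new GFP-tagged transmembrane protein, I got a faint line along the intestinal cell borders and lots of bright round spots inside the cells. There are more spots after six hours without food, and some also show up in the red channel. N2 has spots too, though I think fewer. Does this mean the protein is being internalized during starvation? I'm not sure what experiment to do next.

Not on this evidence. Most of those spots are probably gut granules, the autofluorescent lysosome-related organelles that appear in both green and red, are present in N2, and can change with starvation. The faint border line is more likely to be your protein, provided N2 lacks it.

Next, image age-matched tagged animals and N2, both fed and starved for six hours, with about fifteen per group and identical settings. Mount in levamisole and image promptly. Collect a narrow GFP band (about 500 to 530 nm), red, and a 405 nm excited blue channel. Measure border intensity and count green-only spots blind.

- If spots increase similarly in both strains and the border is unchanged, you have no evidence of internalization.
- If green-only spots increase just in the tagged strain while the border dims, internalization is plausible. Follow up with a red RAB-5 or RAB-7 marker, and test whether rab-5 RNAi or a temperature-sensitive dyn-1 allele preserves the border signal.
- If the border dims without new spots, the protein may be degraded or made more slowly, so check total levels by anti-GFP western.

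If granules still swamp the signal, fix all four groups in 95°C water without levamisole (try a few seconds to a minute). This nearly eliminates green and red gut autofluorescence and generally spares membrane-anchored GFP. Endosomal signal may not survive, so check against live siblings, and image RAB markers live because heat disrupts peripheral membrane reporters. Alternatively, use spectral unmixing or cross into a glo-1 mutant, bearing in mind that it alters lysosome-related trafficking. GFP is also quenched in acidic compartments, so an mScarlet or mCherry fusion is better for following delivery to lysosomes.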